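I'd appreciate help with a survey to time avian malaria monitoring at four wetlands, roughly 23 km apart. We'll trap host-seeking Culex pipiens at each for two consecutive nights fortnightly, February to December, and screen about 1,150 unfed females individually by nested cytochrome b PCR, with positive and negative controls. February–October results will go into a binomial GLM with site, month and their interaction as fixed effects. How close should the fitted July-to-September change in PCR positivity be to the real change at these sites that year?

Let's start with what the assay expects. Nested cytochrome b PCR was developed on bird blood, where parasite DNA generally means an infected bird. In a mosquito it could also come from a recent meal, and it needn't mean infectiousness. We have unfed, host-seeking females, which largely removes the meal problem while retaining older females that have fed before. Residual DNA or Haemoproteus could still contribute, but our target is PCR positivity, so neither invalidates it. Mosquito extracts can also inhibit PCR, but with individual insects processed alike, we have little reason to expect inhibition to differ between July and September.

Next we ask whether repeated visits are correlated. Consecutive nights probably share weather and emergence cohorts, but each mosquito is tested once, and our site-by-month terms absorb persistent site differences and each site's monthly level. What remains is variation among visits within a month. That could make the intervals somewhat narrow, but it doesn't systematically favour a rise or fall. Only strong swings between fortnights would overwhelm the sampling noise at these catch sizes, and we can inspect the visit-level results for those.

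Now we size that noise. Spreading 1,150 females over four sites and nine to eleven months gives about 30 per site-month, probably more in summer. Suppose we get 150 in total in each of July and September, with positivity of 5% and 15%. The standard error of the difference is about 3.4 percentage points.

So we expect the fitted change to be approximately unbiased and, as a rough 95% margin, within 7 percentage points of the real change across these sites, or 13–15 at a single site. Smaller September catches or clustering would widen that. We should weight sites identically in both months and report differences in probability, using score-based or penalised intervals where a site-month has no positives.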